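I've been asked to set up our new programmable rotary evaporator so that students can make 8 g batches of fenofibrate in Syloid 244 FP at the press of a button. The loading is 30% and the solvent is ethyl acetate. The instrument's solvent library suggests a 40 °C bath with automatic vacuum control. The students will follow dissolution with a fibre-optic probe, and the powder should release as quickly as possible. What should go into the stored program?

The library setting is meant for removing solvent, but I also need it to make a good powder. This formulation releases more slowly when evaporated at 40 °C under vacuum than when boiled at atmospheric pressure, typically by about 25 percentage points over a two-hour profile. Automating the vacuum would build that loss into the class recipe.

So I need two stages. The flask gets 2.4 g fenofibrate dissolved in 100 mL ethyl acetate, plus 5.6 g silica. Stage one runs at 77 °C and 50 rpm with the pump off and the vent open, for up to 30 minutes. I'll have it wait for the student to confirm that no liquid is visible. Stage two then holds the flask below 10 mbar for 30 minutes.

For the probe run, they'll paddle-stir 500 mg of powder at 37.5 °C in 900 mL of 0.1 M HCl containing 0.01 M sodium dodecyl sulfate and 0.034 M NaCl. They should see more than 80% released within ten minutes. I'll save the two-stage program as the default.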